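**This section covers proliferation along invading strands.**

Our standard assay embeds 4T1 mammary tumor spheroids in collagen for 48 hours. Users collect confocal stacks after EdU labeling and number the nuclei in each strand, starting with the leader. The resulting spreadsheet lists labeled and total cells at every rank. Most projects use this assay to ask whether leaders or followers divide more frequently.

1. Score G2 separately, using cytoplasmic cyclin B1 without phospho-histone H3, because two-color FUCCI lumps it with S.
2. Divide G2 counts by EdU counts at each rank. A tipward increase suggests that cells replicate rearward and advance in G2, which can make the least-labeled position divide most.
3. Fix immediately after EdU pulses lasting 15 to 120 minutes. Unlabeled G2 cells are older, so drift puts them farther forward.
4. Verify divisions per cell-hour by position in movies, because other groups' results are mixed and your strands may differ.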